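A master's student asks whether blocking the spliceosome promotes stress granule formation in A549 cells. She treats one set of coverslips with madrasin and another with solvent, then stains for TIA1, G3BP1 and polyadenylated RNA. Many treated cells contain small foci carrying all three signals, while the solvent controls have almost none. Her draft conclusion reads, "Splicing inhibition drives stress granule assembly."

Question 1. Most people would first count cells with foci and compare the two groups. Why does that fall short?

Answer. Her markers also label other assemblies, so the count cannot establish identity. Her controls also sit near zero, so they cannot reveal a decrease.

Question 2. How should she identify the foci?

Answer. Using arsenite granules as a reference, she should draw line profiles for eIF3b, eIF4B and RPS6. She should also try cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM, 3 h), and measure phosphorylated over total eIF2α. Madrasin foci lack those proteins, withstand both drugs and arise without increased phosphorylation. Taken together, that pattern earns the name "stress-like granules".

Question 3. Which experiment answers her original question?

Answer. She should compare solvent and inhibitor at several pretreatment times, each with and without 0.25 mM arsenite for the last 30 minutes. Pladienolide B and SF3B1 knockdown provide independent ways to impair splicing. She should expect sustained inhibition to suppress granules, reversing her conclusion. The evidence comes mostly from one cancer line, so she needs to titrate in A549.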